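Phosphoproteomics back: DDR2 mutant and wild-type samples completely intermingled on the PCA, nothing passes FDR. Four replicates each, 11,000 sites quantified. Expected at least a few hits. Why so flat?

My first suspicion is that DDR2 wasn't in a state where the genotypes differ. It responds to fibrillar collagen unusually slowly, over hours, so no collagen or a short pulse could leave both forms off. Conversely, prolonged strong stimulation could hide a constitutively active mutant. Your depth and replication should normally reveal a large effect.

The next possibility is that you barely sampled the relevant sites. Standard IMAC or TiO2 enrichment yields mostly phosphoserine and phosphothreonine, with only around 1 to 2% phosphotyrosine. Search your table for DDR2 Y736, Y740 and Y741, and for SHC1 and SHP2 tyrosines. If they're missing, the experiment says little about signalling at the receptor.

Third, technical variation or a sample swap could be burying a modest effect. Colour the PCA by preparation batch, run order and total intensity, and verify the sample identities, since one swapped pair can wreck a four versus four comparison. Reanalyse in limma with batch as a covariate where appropriate, and inspect sites seen in only one genotype before imputing. An excess of small raw p-values suggests weak real signal, which kinase substrate enrichment may recover. A flat histogram means there's probably little to rescue.

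Before buying more instrument time, I'd run one blot experiment. Starve both lines, add collagen I at about 20 µg/mL, and harvest at 0, 2, 6 and 24 hours, with an acetic acid vehicle control. Probe phospho and total DDR2, and include leftover proteomics lysate if you have it. That shows whether the receptor was expressed, whether it was active in your samples, and when the genotypes separate.

If they do separate, repeat at that time point with phosphotyrosine antibody or SH2 superbinder enrichment, allowing several milligrams of protein per sample and randomising the processing order. If wild type responds well and the mutant tracks it throughout, the variant may simply be neutral in these cells, and I'd check a collagen invasion or growth phenotype before doing more proteomics.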